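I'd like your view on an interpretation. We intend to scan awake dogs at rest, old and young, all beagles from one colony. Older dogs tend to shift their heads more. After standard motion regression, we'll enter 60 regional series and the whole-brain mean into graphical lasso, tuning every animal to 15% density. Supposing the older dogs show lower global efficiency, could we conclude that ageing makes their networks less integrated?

Most readers would ask about breed differences in skull shape, but using only beagles disposes of that.

I would look instead at the nuisance variable sitting inside a penalised fit. Such a fit can weaken or drop any connection, so a variable can be listed in the model while hardly being adjusted for.

That may be why, in human scans, a whole-brain mean entered as an additional series leaves motion's associations with graph metrics intact, whereas regressing it out first reduces them. Human graphical lasso networks are sensitive to motion at roughly 5–25% density, and mostly lose that sensitivity when denser. For dogs this is only a suspicion, but your age effect could be partly a fidgeting effect.

So you couldn't conclude it yet. Regress each regional series on the whole-brain mean, with an intercept, and refit on the residuals. Also fit the regions alone, and run all three versions across about 2–50% density, correlating efficiency with mean framewise displacement. If dogs behave like people, your planned version should resemble the regions-only one, and prior regression should weaken the correlation. Then test age with displacement and mean connectivity as covariates, both with and without global regression, since that step can itself distort group differences.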